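Irradiating soil is supposed to clear it of life, so that an added bacterium can be counted alone. Resistant organisms sometimes survive and multiply after wetting, and their colonies swell the count.

An estradiol switch is supposed to keep a plant's added auxin gene quiet until needed. It can leak enough to stimulate growth beforehand, so comparing induced with uninduced cells conceals the gene's benefit.

In both cases, a presumed blank holds a remnant that growth or sensitivity makes important.

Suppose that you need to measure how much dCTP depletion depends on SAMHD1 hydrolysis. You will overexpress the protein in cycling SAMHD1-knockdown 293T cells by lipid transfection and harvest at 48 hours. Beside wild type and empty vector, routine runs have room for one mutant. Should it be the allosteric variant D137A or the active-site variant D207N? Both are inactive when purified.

Either would serve as a blank, so ask which could hold a remnant. D137A, like the leaky switch, leaves the working machinery intact, and overexpression might magnify its output as regrowth magnifies survivors. That would make hydrolysis seem to explain too little.

Although the mechanism is untested, D137A can give cellular pools between empty vector and wild type. Other laboratories' findings are mixed, so include a local check.

1. Choose D207N as the routine null.
2. Match its expression to wild type by immunoblot.
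3. Confirm in independent transfections that its dCTP stays near empty vector.
4. Add D137A to a pilot, allowing for partial depletion, and verify the ranking with a second dNTP assay.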